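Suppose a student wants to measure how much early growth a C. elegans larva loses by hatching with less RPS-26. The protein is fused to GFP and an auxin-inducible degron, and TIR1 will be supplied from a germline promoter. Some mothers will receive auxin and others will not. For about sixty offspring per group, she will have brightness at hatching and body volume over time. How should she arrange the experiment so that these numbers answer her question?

Begin with where a hatchling's protein comes from:

Protein at hatching = maternal deposit + embryonic synthesis − embryonic degradation.

Auxin promotes destruction of the tagged protein only where enough TIR1 is present. Treatment must therefore shrink the deposit or increase loss in the embryo, and the label "germline promoter" ensures neither. In fact, sun-1p::TIR1 lowers hatchling RPS-26 and slows early growth, while a gld-1p line leaves the level untouched even at 1 mM auxin. That line may act too early, in the distal germline, or may make too little TIR1. Neither account is established.

The steps follow from this.

1. Choose sun-1p, since an unchanged starting level gives her nothing to test.
2. Grow well-fed mothers at 25°C without auxin to L4, then transfer them to 250 µM IAA for 24 hours. Collect embryos and hatch them auxin-free.
3. Take controls from untreated mothers of the same strain. Ribosomal tags slightly reduce body size, so both groups must carry the tag.
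4. Measure background-corrected GFP per pixel at hatching, and calculate depletion as D = 1 − (treated mean / control mean). Expect D near 0.1, and titrate auxin to adjust it.
5. Image each larva every 10 minutes. Take growth rate as the slope of ln(volume) against time from about 2.5 to 6 hours after hatching. Later measurements dilute the effect, as protein and growth largely recover within L1.

Because D reflects the whole balance above, it cannot say whether less protein was deposited or more was destroyed in the embryo.

Is this certain to work? No. It does work for RPS-26, but the contrast between drivers rests on one line of each, under different auxin regimens, and her own strain and plates still need verifying. If D is near zero with sun-1p, she should check the auxin and the degron. Once D is clearly above zero, she should go ahead and compare growth.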